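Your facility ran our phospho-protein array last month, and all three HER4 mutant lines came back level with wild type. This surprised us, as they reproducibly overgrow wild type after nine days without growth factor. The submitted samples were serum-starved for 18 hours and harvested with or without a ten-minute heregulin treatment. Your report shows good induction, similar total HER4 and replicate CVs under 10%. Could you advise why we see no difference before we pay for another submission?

The likeliest explanation is that the two experiments measure different things. Your controls suggest the array worked, but activating HER4 mutants can match wild type after overnight starvation and ten minutes of heregulin, and separate only after days without growth factor. Prolonged deprivation may favour cells that rely on HER4, though the mechanism is uncertain.

We would hold off resubmitting and first run westerns under your exact growth assay conditions, with and without 50 ng/mL heregulin throughout. If that medium contains serum, keep it in. Harvest early-passage wild type, mutants and empty vector at matched density on days 1, 3, 6 and 9, and probe for phosphorylated and total HER4, AKT, ERK and STAT5. Compare phospho/total ratios with wild type in the same condition, as receptor levels can shift. Include a known activating mutant such as S303F: unless it separates from wild type, a negative tells you little.

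If your mutants stay level, they could respond to less ligand or switch off more slowly. A heregulin titration from 0.1 to 50 ng/mL and a time course out to 24 hours would distinguish these. If those are level too, consider signalling the array misses, such as HER4 cleavage, which gives a roughly 80 kDa fragment detectable with a C-terminal antibody.

If one condition separates the lines, that is the one to send us. If none does, repeat the growth assay with afatinib and independently derived pools to check that the advantage depends on HER signalling.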